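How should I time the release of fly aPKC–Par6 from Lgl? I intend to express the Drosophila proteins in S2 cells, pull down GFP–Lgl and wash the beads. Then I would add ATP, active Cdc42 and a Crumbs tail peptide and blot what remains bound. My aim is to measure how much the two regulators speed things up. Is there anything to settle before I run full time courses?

Find out first whether your complex needs preloading with Mg-ADP. Washed human aPKCι–Par6α–Llgl2, captured on GFP-Trap from 293-F cells, loses most of its aPKC–Par6 within minutes in ATP alone, leaving the regulators little to accelerate. After ADP preloading, efficient release takes both ATP and regulators. Whether fly proteins do the same is an open question, so run a pilot.

Divide one bead batch between mock treatment and 10 µM ADP, at 16 °C in buffer with 10 mM MgCl2. Give each 100 µM ATP with and without regulators. The human recipe, 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM Crb3 peptide, gives you starting amounts for the fly counterparts. Blot the beads at 2.5 and 15 minutes, and call what you measure dissociation, since a blot cannot see nucleotide exchange.

If mock beads hold in ATP and release with regulators, go ahead without ADP. If even preloaded beads empty quickly, vary the ADP concentration or loading time. If ADP holds back release and the regulators restore it, preload for all your time courses.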